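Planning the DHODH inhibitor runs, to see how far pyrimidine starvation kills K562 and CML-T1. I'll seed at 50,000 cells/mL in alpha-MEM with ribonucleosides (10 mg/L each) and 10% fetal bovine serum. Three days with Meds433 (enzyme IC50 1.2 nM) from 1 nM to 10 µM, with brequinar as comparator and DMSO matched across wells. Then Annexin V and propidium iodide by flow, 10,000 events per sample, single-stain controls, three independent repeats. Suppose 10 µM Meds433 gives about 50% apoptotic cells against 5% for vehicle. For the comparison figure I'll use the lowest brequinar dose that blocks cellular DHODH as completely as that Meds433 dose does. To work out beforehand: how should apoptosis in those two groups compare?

The ingredient that matters most here is your medium. Its ribonucleosides include uridine and cytidine, each at about 40 µM. Cells salvage these into pyrimidine nucleotides downstream of DHODH, so you are effectively running a uridine rescue in every well. That is several times the usual plasma uridine concentration and within the range that substantially bypasses DHODH inhibition.

Could the cells exhaust it? You supply about 80 nmol of pyrimidines per mL. At a rough 50 fmol per new cell, growing from 50,000 to 500,000 cells per mL takes a little over 20 nmol. Even allowing for some breakdown, the supply should last three days, so complete enzyme blockade should cause little starvation.

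That changes how you should read the 50% apoptosis. A 10 µM dose is about 8,000 times the enzyme IC50. Serum binding and limited uptake can raise the dose needed in cells, so that gap alone would not prove off-target toxicity. However, substantial killing while salvage is supplying pyrimidines points strongly to another action of Meds433. Matched DMSO and 5% vehicle apoptosis exclude the solvent as the main cause. Brequinar, at the lowest dose giving equal blockade, would share the bypassed DHODH effect but has no particular reason to share that other toxicity.

You should therefore expect much less apoptosis with brequinar, probably near the 5% vehicle level, against about 50% with Meds433. The figure would not show that Meds433 is better at starving cells of pyrimidines. To measure that, repeat both titrations in nucleoside-free medium, ideally with dialysed serum, with and without about 100 µM uridine. Only the killing that uridine reverses should be attributed to pyrimidine starvation, and the comparison should use doses at which that rescue is essentially complete.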